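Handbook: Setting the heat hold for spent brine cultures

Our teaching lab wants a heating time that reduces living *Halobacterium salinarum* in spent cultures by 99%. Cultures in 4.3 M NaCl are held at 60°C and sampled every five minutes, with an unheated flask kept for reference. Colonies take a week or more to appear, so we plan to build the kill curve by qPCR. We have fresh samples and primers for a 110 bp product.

A hasty curve would level off falsely and prescribe too long a hold. Plain qPCR counts dead cells, and even propidium monoazide (PMA), which blocks their DNA, leaves a few percent looking alive in brine.

1. Resuspend pellets gently in 2 M NaCl, 25 mM KCl and 15% sucrose. Salt weakens PMA, and sucrose lets live cells tolerate this reduction. Go no lower.
2. Add 5 mM EDTA for 10 minutes to disaggregate the S-layer, which apparently obstructs the dye. Confirm that unheated rods become spheres.
3. Split each sample, adding 50 µM PMA to half. Give both halves 10 minutes of darkness, then 40 minutes of 470 nm light on ice to bind the dye.
4. Lyse tenfold in water and amplify about 580 bp. Expect over 10 cycles of dead-cell suppression, against roughly six without EDTA or three with short products.
5. Calculate ΔCt as treated minus untreated Ct, and plot the intact fraction, 2^−(ΔCt − live ΔCt).

Before fitting, require ΔCt near zero for live controls and at least 10 for killed ones (70°C, 10 minutes), since the evidence covers one strain. Confirm the chosen hold by plating before spheroplasting, because fragile survivors could read as dead.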